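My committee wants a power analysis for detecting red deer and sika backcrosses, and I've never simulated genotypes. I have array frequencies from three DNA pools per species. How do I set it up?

Simulate deer of known ancestry, classify them as you would real samples, and report the proportion of each backcross generation detected at a fixed false positive rate. Base R is enough. Pooled frequencies can exaggerate species differences, and therefore power, so adjust them before simulating.

Average the three pools per species, weighting by animal numbers, and drop SNPs where they disagree badly. Choose markers with large species differences, ideally above 0.8, spread across the chromosomes. Compare panels of 25, 50, 100 and 200.

Replace frequencies of 0 and 1 with 0.025 and 0.975 as a starting point. For each frequency f, draw `rbeta(1, k*f, k*(1-f))` with k = 200, keeping the first draw closer than f to the other species' frequency. Check that panel Fst falls. This is a cautious rule of thumb, so don't report these frequencies as estimates.

With pR and pS as vectors of adjusted red and sika frequencies for the same allele at L markers, a pure red deer is `rbinom(L, 2, pR)`. A backcross to red is `rbinom(L, 1, pR) + rbinom(L, 1, a*pS + (1-a)*pR)`, where a is 0.5 for the first backcross, 0.25 for the second and 0.125 for the third. Swap the species for the other direction, and generate 10,000 animals per class.

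Score each animal by its proportion of sika alleles. Set the threshold at the 99th percentile of pure red deer, and power is the fraction of backcrosses above it. Plot that against panel size for each generation. To check your code, use fully diagnostic markers, where the chance of at least one sika allele is 1 - (1-a)^L, about 96% for a third backcross with 25 markers. If you also need to assign the generation, use NewHybrids.

The main weakness is that pooled arrays cannot reliably distinguish an absent allele from one at a few percent, and that background determines whether late backcrosses stand out. Repeat the analysis with the other species' allele at 1%, 2% and 5% in pure animals. Also select markers from two pools and simulate from the third, rotating through them, to limit selection bias. That pool shares any pooling bias, so adjust it too. Linkage makes real ancestry more variable than this model allows, so call the results optimistic for dense panels and later generations, or simulate chromosomes in AlphaSimR.

If possible, genotype 30 to 50 individuals per species from areas without known hybridisation and rerun it, since pools can conceal hybrids. Also type one pool's members, calculate panel Fst against the other species both ways, and lower k until your adjustment removes at least that gap.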